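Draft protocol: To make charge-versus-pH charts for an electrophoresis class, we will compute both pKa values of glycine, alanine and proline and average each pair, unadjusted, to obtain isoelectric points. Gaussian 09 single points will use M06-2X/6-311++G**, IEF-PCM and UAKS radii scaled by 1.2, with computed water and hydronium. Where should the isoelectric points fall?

Comments: Both inputs to each average rely on one idealisation, a closed container for the molecule's charge. When charge seeps out unequally from successive states, their energy differences can be biased, and averaging cannot remove errors that share a sign.

Seepage from the zwitterion and anion probably explains why these settings tend to give high pKa values. Isoelectric points that belong near 6 could approach 8, predicting migration the wrong way at pH 7. Explicitly compensated D-PCM reduces typical pKa error by about 0.5–1 unit, so revise as follows.

1. Retain the basis and specify `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`.
2. Enter `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` in the PCM section.
3. Treat water and hydronium identically.
4. Verify the escaped-charge compensation in the output, because D-PCM has no advantage without it.
5. Label each pKa as uncertain by one to two units.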